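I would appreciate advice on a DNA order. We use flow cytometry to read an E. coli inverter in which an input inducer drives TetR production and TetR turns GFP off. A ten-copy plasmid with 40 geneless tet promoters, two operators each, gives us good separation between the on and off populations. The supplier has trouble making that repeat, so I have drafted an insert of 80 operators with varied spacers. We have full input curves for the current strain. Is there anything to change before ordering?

Calling this an equal replacement would underestimate how much TetR the new insert removes. Operators freed from promoters sequester it more effectively, even when those promoters drove no gene. Your off population could brighten and move toward the on population.

Order 10, 20 and 40 operators as well as 80, without sigma factor binding elements and with a downstream terminator. Moderate sequestration can improve an inverter, but too much flattens it.

Titrate these beside the current plasmid and the empty backbone. Fit output to f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), where I is input concentration, αk is the off level, k is amplitude, K is the midpoint and n is steepness. Disregard K for nearly flat responses. Plot the off level, on/off ratio and K against operators per plasmid × copy number, then choose the shortest array that reproduces your present performance.

That will probably have fewer than 80 sites, but the evidence is too narrow to supply an exchange rate. Finally, check whether the cytometry peaks have broadened, and verify insert length by digest after passaging.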